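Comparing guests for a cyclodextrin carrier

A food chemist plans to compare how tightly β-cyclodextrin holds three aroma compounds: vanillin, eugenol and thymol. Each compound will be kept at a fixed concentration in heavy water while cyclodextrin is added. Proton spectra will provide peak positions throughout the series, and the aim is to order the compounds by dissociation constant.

Following one convenient peak gives no warning when that peak is a poor probe. Small or nearly linear shifts often produce extreme constants. In nucleotide titrations with amino acids, differences between protons can even reverse rankings, so check for that among these guests.

Fit all resolved, nonexchanging guest protons individually to δ = δ₀ + Δδmax·f. For total guest G and total host L, the bound fraction is f = [S − √(S² − 4GL)]/(2G), where S = G + L + Kd. Compare the constants and their bootstrap intervals with the size and curvature of each response.

Conflicting large, saturating responses should be reported separately, with solution conditions and referencing checked. If the constants agree, or only weak or nearly straight responses depart, fit a common Kd for each guest, retaining individual δ₀ and Δδmax values. Such fits emphasize the larger shifts and agree with independent measurements for cyclodextrin complexes. Quote the range across protons too.

Now repeat the ranking, withholding one proton at a time. Losing the only well-constrained curve merely shows that the value rests on it, whereas any other reversal calls for a second technique. Declare one guest tighter when its margin exceeds the uncertainty and holds through all informative refits.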